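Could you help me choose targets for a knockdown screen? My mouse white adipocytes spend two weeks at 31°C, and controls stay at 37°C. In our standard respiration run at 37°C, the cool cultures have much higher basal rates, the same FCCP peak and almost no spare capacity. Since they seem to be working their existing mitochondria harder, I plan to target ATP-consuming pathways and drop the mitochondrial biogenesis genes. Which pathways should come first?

Keep the biogenesis genes for now, because your reason for dropping them may come from the instrument setting. Cool-adapted adipocytes can have a greater maximum than controls at 31°C and merely match them at 37°C. Their basal rate is elevated either way, so the warm run can mimic an adaptive loss of reserve.

1. Before ordering reagents, assay both culture groups together at 31°C, with a matching plate at 37°C. Allow about 90 minutes of CO2-free equilibration at the run temperature, and titrate FCCP from a starting dose of 1 µM.
2. Remove each well's rotenone/antimycin background and express rates per unit of DNA. Calculate spare capacity as maximal minus basal respiration.
3. Compare groups within each run, and test the culture-by-assay temperature interaction for each parameter. The effect is known from only one laboratory, so establish its size in your cells.
4. Check mitochondrial-to-nuclear DNA, respiratory complex subunits and ADP-stimulated respiration in isolated mitochondria.

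If a higher maximum emerges at 31°C and those checks agree, screen genes for both energy demand and mitochondrial capacity, and read the screen at 31°C.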